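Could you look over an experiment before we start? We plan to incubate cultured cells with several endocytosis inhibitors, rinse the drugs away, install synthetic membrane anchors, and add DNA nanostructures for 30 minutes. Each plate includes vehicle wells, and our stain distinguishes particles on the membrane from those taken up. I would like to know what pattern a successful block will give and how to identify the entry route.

Plan on seeing fewer particles in both places. Pretreatment can compromise attachment even when the anchor ought to work independently of endocytosis, so a working inhibitor need not produce any build-up outside. Reduced uptake alone may also exaggerate the block.

Begin by finding doses that keep cells healthy and preserve as much binding as possible. Use one buffer and schedule throughout, and probe anchor loading with a fluorescent complement.

For each drug, work out the percentage of vehicle signal remaining in each compartment, using background-corrected values per cell. Your evidence for blocked entry is an internal percentage substantially under the surface percentage. Equal losses could arise from attachment alone.

Because binding and uptake are not proportional, include vehicle wells with graded particle doses and check that inhibited cells take up less than controls with equal binding. Confirm candidate routes using different anchors, anchor-free particles and a 4 °C binding test.

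I cannot tell you how far binding will drop. The evidence covers a single system, so measure it on a pilot plate.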